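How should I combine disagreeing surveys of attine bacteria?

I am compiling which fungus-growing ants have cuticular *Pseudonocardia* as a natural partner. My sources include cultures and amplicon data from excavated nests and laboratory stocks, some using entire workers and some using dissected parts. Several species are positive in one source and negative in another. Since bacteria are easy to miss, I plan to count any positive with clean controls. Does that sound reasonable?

That rule will give you too many hosts. Clean controls cannot tell you when an ant got its bacteria or where it keeps them. Laboratory stocks can become heavily colonized by *Pseudonocardia* that their wild counterparts lack, even though *Acromyrmex* holds on to its original strains. Entire workers can be positive through gut populations that fall in the same 97% 16S cluster as cuticular ones.

Let cuticle samples from ants preserved in the field decide, preferably those sequenced without culturing. If they are consistently positive across colonies, score presence. If enough are negative, score absence and describe any laboratory positive as probably acquired. If there are none, score unknown.

You can quantify your worry about missed carriers. With n independent colonies all negative and reliable detection, the 95% upper bound on prevalence is 1 − 0.05^(1/n), or about 26% for ten. That covers only the population and body site examined.

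Evidence on how often captive ants acquire these bacteria is thin. To check your stocks, compare the same colonies at collection and after rearing.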